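How much does a repeatable answer prove? Different groups of women, adjusting men's faces for attractiveness, agree on slimming them in frontal photographs. Show the same men as 3D models from two angles, however, and that preference disappears, for reasons unknown.

An antibody binding score, averaged over many modelled structures, can likewise look poor with one building program and good with another, possibly because one explores too few conformations. In both cases, the repeats leave an influential choice untouched.

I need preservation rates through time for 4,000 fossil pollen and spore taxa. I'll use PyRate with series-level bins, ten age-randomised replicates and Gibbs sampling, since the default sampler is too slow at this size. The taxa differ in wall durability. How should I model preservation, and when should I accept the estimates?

Whatever I choose, draws within a chain share a start, as those ratings share a format and those structures a builder, so their consistency could make a spurious peak or trough look secure.

Varying durability invites Gamma heterogeneity (-mG). But on large marine datasets, Gibbs with -mG can give stable runs with widely different preservation rates, probably through poor mixing. Without it, Gibbs nearly duplicates Metropolis-Hastings. For pollen this is only a suspicion, so I'll begin without -mG, note the simplification, and check both samplers on a subset. I'll require effective sample sizes above 200 and agreement among replicates, and add -mG only if long independent chains on identical ages agree.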